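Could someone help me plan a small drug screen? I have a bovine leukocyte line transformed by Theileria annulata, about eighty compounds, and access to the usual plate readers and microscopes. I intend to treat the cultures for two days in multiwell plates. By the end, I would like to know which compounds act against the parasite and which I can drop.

Most people would start with host viability, because buparvaquone arrests or kills infected cells as it reduces their parasites. However, a compound can lower parasite load about as much while the hosts grow normally for days, and viability would miss it.

Give each compound at 10 µM for 48 hours, beside vehicle and 50 ng/mL buparvaquone. Stain with DAPI and anti-H3K18me1, then count parasite nuclei and host cells in 30 fields per condition. Image every compound, however healthy its wells look, and pick hits by the fall in parasite nuclei per cell.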